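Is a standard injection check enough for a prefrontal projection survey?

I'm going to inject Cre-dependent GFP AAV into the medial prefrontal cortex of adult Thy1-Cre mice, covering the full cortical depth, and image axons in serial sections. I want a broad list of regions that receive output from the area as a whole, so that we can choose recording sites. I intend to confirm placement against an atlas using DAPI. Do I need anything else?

Most people would match the injection to an atlas and start tracing, and for your question that is right.

More validation is needed when a conclusion relies on a Cre line to isolate one layer or projection class outside the area where it was characterized. Ntsr1-Cre is a good example. It marks layer 6 in motor cortex, but prefrontal findings are not consistent from lab to lab, ranging from mostly layer 6 corticothalamic neurons to layer 5a neurons that project to accumbens. Someone using it to isolate thalamic output should stain layer markers and inspect both targets in their own mice.

You are asking where the whole area projects, and Thy1-Cre labels all the cellular layers of medial prefrontal cortex. An axon belongs on your list whichever layer it comes from, so a separate cohort for layer mapping would not change your choice of recording sites.

The ordinary workflow will do:

1. Inject across the cortical depth as planned, using a volume that stays within the region, and allow your usual expression time.
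2. Perfuse and cut an evenly spaced series through the brain. Immunostain GFP so that thin axons are visible.
3. Align the DAPI images with the atlas and outline the labeled cell bodies. Exclude injections that miss, or that spread substantially into neighboring cortex or the opposite hemisphere.
4. Image the series with consistent settings. At higher magnification, distinguish branching axons with boutons from bundles that are just passing through.
5. List the targets that recur across animals. Repeat any weak injection before treating an empty region as meaningful.

Go ahead with Thy1-Cre and your DAPI placement check, and choose recording sites from the terminal fields that appear consistently.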